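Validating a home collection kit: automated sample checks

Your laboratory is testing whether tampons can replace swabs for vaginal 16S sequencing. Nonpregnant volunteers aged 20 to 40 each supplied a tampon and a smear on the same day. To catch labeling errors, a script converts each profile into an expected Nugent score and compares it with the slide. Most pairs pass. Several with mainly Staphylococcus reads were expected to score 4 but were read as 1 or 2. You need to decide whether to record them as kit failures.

Keep these pairs, and change the script to expect 0–3 for communities dominated by Staphylococcus or Enterococcus. That is their most common smear result, although individual slides score higher.

The script gives four points for absent lactobacilli and none for cocci, which usually puts these communities one category too high. A low Lactobacillus read fraction does not reliably raise the score. One untested explanation is that reads are proportions while microscopy counts cells. Just one to four Lactobacillus-like rods per field score 2 when other scored forms are absent.

Rebuild the check around paired observations:

1. Match your taxon names to a fixed reference such as VALENCIA, whose centroids are the mean profiles of community subtypes.
2. Calculate θ = Σpq / (Σp² + Σq² − Σpq), where p and q are the sample and centroid proportions. Assign the subtype with the highest θ, and inspect low values or near ties. Without centroids, group provisionally by dominant taxon.
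3. Keep the IV-C subtypes apart: mixed C0, Streptococcus C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4. Pooling them hides the low scores of C2 and C4.
4. Tabulate subtypes against blinded smear scores, counting both volunteers and samples. Confirm whether any outside comparison defines intermediate as 4–6 or 4–7.
5. Have discordant slides reread, with rods and cocci recorded separately, before blaming the kit, sequencing or reader.
6. Use pH only as support. Fewer than half of C2 and C4 samples can be expected to measure 4.5 or below, so a higher pH does not invalidate a low score.

The evidence for these rare subtypes is thin, so use your table to confirm that the expectation carries over to tampons. A low score alone establishes neither Lactobacillus dominance nor vaginal health.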